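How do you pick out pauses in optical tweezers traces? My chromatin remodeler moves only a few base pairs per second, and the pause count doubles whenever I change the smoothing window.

I'd stop thresholding smoothed velocity and measure dwell times, because at a few base pairs per second, noise easily passes for pausing.

- Record the time taken to first cross successive position bins, each at least three times the noise SD, often 5 to 10 bp.
- Fit the main dwell population, for example with a gamma distribution, and flag dwells beyond its 99th percentile.
- Add noise from no-ATP tethers at the same force to simulated stepping traces, with and without pauses, to measure false calls and the shortest detectable pause.
- If individual steps are resolved, use change-point fitting or a hidden Markov model on downsampled, unsmoothed data.

Check that your conclusions survive halving and doubling the bins. If they don't, compare whole crossing-time distributions between conditions instead of counting pauses.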